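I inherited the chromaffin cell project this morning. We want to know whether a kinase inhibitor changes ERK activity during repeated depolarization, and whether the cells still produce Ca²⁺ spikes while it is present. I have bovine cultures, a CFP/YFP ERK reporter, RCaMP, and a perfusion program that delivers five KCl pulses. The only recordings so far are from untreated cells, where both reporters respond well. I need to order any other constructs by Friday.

I should order YC-Nano50 and pair it with RCaMP in a second set of dishes, run with and without inhibitor. Those cells cannot carry the ERK reporter, which also occupies cyan and yellow.

My worry is that the drug may reduce Ca²⁺ entry. With its roughly micromolar Kd, RCaMP could then go silent while spikes continue, as it can in KCl-pulsed MIN6 cells given H89. YC-Nano50 is half occupied near 50 nM. That precedent is thin and uncalibrated, so I need to check chromaffin cells directly.

Both sets will get the same five pulses, with inhibitor present from before the first and replenished at each washout. I'll plot background-subtracted yellow/cyan and red intensity relative to baseline. Both must track every drug-free pulse.

I'll call a spike when YC-Nano50 rises with a pulse, recovers, and beats a buffer-only switch. If both sensors stay flat, I'll make sure YC-Nano50 has room to rise from rest. Any surviving spikes get reported as measured in parallel cells. Matching peaks won't prove matching amplitudes, so RCaMP stays in to distinguish larger rises.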